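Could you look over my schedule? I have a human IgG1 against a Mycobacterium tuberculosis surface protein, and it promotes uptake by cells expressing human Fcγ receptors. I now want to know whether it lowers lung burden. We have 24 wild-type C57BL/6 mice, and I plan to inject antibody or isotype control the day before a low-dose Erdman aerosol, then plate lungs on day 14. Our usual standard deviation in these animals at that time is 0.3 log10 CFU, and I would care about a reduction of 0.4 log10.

Keep day 14. That date becomes doubtful when the mice themselves have had their Fcγ receptors replaced with human ones. Such animals can have low lung burdens at two weeks even without treatment, which may leave little room to see protection. Your mice are wild-type C57BL/6, and the human receptors were only in your cell assay, so the usual schedule applies.

1. Size the groups from the variability you already know. For 80% power, you need roughly 16 × (SD/difference)² mice per group. Here that is 16 × (0.3/0.4)², or nine. Twelve per group gives you some margin for the approximation and for lost samples.

2. Assign the mice to the two treatments at random, balancing sex and age. Expose both groups in the same aerosol run so that differences between runs cannot pass for an antibody effect.

3. Give equal amounts of test antibody and isotype control by the same route on the day before infection. An anti-human response is unlikely to interfere over so short a period.

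4. Harvest all the lungs on day 14 and plate serial dilutions as you normally do. Have someone count the colonies without knowing the treatments, and record the detection limit.

5. Check that the control counts lie well above that limit, so that a fall of 0.4 log10 would be measurable. Keep the lungs as your primary outcome, since spleens may yield nothing this early. If any counts are undetectable, treat them as left-censored rather than as zeros.

6. Compare the groups on the log10 scale and report the mean difference with its confidence interval. A difference of 0.4 corresponds to about 2.5-fold fewer bacteria.

The result will tell you whether this antibody reduces early lung burden in animals with mouse receptors. You can book the experiment as planned.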